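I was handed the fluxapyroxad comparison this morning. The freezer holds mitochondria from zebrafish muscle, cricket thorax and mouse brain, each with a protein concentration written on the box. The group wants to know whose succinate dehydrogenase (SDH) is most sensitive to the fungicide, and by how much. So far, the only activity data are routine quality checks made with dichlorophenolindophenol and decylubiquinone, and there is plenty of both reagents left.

I could extend the quality check into a titration, but fluxapyroxad occupies the quinone site, where decylubiquinone would compete with it. For simple competition, IC50 = Ki × (1 + [Q]/Km). Since Km may vary by species, even my ranking could be wrong. I'll leave quinone out and measure succinate:cytochrome c reductase.

First I need dilutions giving similar uninhibited SDH activity, which those protein figures can't promise. My mixture will be 20 mM phosphate at pH 7.5, 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. After preincubating with succinate and then fungicide at constant DMSO, I'll start with 50 µM oxidized cytochrome c and read at 550 nm. I'll subtract a 10 mM malonate blank and fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 the vehicle rate and h the slope.

That signal also depends on complex III, so each species needs a second titration on 20 mM glycerol-3-phosphate, again using only native quinone. If that IC50 is far higher, I can credit SDH. If it is close, I'll assay glycerol-3-phosphate dehydrogenase and complex III separately before naming a target.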